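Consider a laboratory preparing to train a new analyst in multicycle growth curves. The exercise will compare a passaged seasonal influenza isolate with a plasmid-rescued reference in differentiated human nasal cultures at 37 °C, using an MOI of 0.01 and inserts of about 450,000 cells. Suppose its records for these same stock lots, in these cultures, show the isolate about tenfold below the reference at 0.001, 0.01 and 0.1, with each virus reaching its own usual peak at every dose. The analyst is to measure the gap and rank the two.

Before accepting a ranking from one inoculum, ask whether another would change it. A passaged isolate can trail a rescued virus in nasal cultures at 0.01 and 0.1, with flattened curves, and still grow equally well at 0.001. Unfamiliar stocks with different histories are therefore compared at all three doses, with the lowest as the reference point. A deficit confined to the upper doses is then examined with an independently prepared stock of matching sequence.

Here the records already answer the question. They cover the same lots in the same cultures, and the gap is as large at 0.001 as at 0.1. Neither virus loses yield as the dose rises. The ordinary procedure is appropriate.

1. Count the cells on a spare insert to confirm the expected number.
2. Multiply the count by the MOI. For 450,000 cells at 0.01, each insert needs 4,500 TCID50.
3. Divide that amount by each stock's titer to find the volume required, and dilute both inocula to the same final volume.
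4. Inoculate three inserts per virus from the apical side, using the same adsorption time and rinses for all of them.
5. Incubate at 37 °C, collecting an initial apical wash and then washes of equal volume at fixed intervals.
6. Titrate the samples from both viruses with the same assay.
7. Plot the mean log titer and its spread against time, and calculate the difference between the viruses at each point.

The report should identify the lots, cultures and temperature, since the supporting records apply to that combination and a new lot could behave differently. For the present exercise, the analyst should use 0.01 alone and rank the viruses from those curves.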